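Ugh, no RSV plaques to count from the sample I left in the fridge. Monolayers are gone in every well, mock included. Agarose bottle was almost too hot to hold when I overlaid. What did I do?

You most likely cooked the cells. A bottle that's almost too hot to hold is around 55 to 60°C, and losing the mock too points to the procedure.

For the repeat:

- Melt 0.6% low-melting-point agarose and equilibrate it in a 42°C water bath for at least 30 minutes.
- Mix it 1:1 with 2x medium at 37°C, check that it's about 37 to 39°C, and pipette it gently down the well wall.
- Aspirate only a few wells at a time, since drying also kills monolayers.
- Fix through the overlay before removing it, so the cells don't peel away.

Check the mock under the microscope after overlaying and the next morning. Widespread early death suggests heat or wrongly made medium, dead crescents suggest drying, and cells that vanish only at staining were pulled off. You can also avoid heat entirely with about 0.8% methylcellulose, immunostaining at four to five days.

This plate tells you nothing about the sample, but RSV loses infectivity in the fridge, so use a frozen aliquot if you need the original titre. Lab strains usually lose little in a day, but some clinical isolates become undetectable, so keep an untested isolate at about 20°C after thawing and plate it promptly. If the fridge tube is all you have, replate as soon as you have cells, starting from neat with a known positive alongside, and treat the result as a likely underestimate.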